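An immunologist using OX40-Cre mice would naturally assume that the gene deletion is confined to T cells, since that is what the strain is for. But it also occurs in the epidermis, so a disease arising in skin cells can be blamed on immunity.

Marine ecologists face something similar with DNA primers meant for the diatom genus *Pseudo-nitzschia*. In Arctic water these also amplify a different genus, giving a product of plausible length and padding the species list. Both tools earned their reputations before anyone had tried them on everything they would meet.

Now consider a placental project.

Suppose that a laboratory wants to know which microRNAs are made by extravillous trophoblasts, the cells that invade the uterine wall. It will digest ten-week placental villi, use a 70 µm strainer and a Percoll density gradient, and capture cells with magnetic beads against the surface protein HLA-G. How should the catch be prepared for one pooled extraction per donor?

The beads, like the mouse strain and the primers, are being trusted to define a population, and whatever else they collect will be reported under its name. Here that includes pieces of syncytiotrophoblast, the fused outer layer of the villi. Its microRNAs could be mistaken for those of invading cells.

Analogy alone could not identify these pieces, but they are known to survive all three purification steps. They stain weakly for HLA-G, which probably contributes, although some may just get stuck.

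Fortunately, they look different. Before extraction, put a drop under the microscope with a nuclear dye. The fragments span about 25–80 µm and contain several nuclei, while the wanted cells are smaller and have one. Spread the sample in a dish, lift out the fragments with a micropipette, and recount. Finding none among 600 objects puts them below about 0.5%, and the cells can then be washed and lysed.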